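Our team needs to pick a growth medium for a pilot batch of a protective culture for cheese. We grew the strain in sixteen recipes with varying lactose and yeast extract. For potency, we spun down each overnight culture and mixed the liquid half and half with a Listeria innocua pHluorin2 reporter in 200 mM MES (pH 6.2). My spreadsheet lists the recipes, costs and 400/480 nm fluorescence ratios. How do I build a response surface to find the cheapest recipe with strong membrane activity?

Your response variable needs remeasuring before you model it. Changing the recipe can change lactic acid output as well as antimicrobial yield. At low pH, lactate-rich samples can leave the reporter dim and without its two peaks, even with that much MES. A surface fitted to those ratios might favor a poor recipe or reject your best one.

Titrate an aliquot from each recipe to pH 6.2 with NaOH, and equalize the final volumes. Incubate 1:1 with reporter for half an hour, alongside sterile media, a 10 µg/mL nisin control, and pH-matched producer and non-producer samples.

Read at 520 nm, exciting at 400, 440 and 480 nm. A well enters the model only if F400 − 2×F440 + F480 is positive, showing that the valley between the peaks remains. Check the pH of rejected wells and repeat them, and compare full scans of faint or marginal wells with the controls.

Then calculate R = F400/F480 and percent intact = 100 × (R − Rnisin)/(Rmedium − Rnisin), diluting all samples equally if several reach zero. Fit linear, squared and interaction terms for the two ingredients, and verify the cheapest strongly active recipe with a fresh, neutralized sample.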